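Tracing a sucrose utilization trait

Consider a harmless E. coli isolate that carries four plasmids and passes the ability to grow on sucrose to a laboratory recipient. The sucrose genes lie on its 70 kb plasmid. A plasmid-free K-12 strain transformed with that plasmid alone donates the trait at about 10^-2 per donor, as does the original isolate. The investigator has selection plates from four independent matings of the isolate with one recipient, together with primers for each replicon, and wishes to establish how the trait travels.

Most people would begin by typing colonies from the plates already in hand, and here that is the right choice.

It can mislead when a marker leaves a donor with several plasmids only rarely, at about 10^-7 per donor or less. The colonies may then represent unusual events, such as fusion with a conjugative plasmid or transposition onto one. Different recipients, even recA⁻ laboratory strains, can yield different products, and deeper sampling of one does not correct the bias. The remedy is to divide the colonies among two or three recipients, then re-mate each product from a common host to see whether it now transfers efficiently. Support for the recipient effect is limited and differs among laboratories, so anyone facing rare transfer should check it by comparing recipients directly.

In this example, the 70 kb plasmid transfers just as efficiently alone as it does from the isolate. It needs neither a helper nor a rare preliminary event. The ordinary procedure therefore applies.

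1. Calculate transconjugants per donor for each mating, and confirm that neither parent alone grows on the selection medium.
2. Purify a few colonies from each of the four matings. Verify a chromosomal trait of the recipient to exclude donors that escaped counterselection.
3. Test each colony by PCR for the sucrose genes and all four replicons. The replicon of the 70 kb plasmid should always accompany the trait, although others may occasionally come along.
4. Compare plasmid sizes and restriction patterns from representative colonies with those of the purified plasmid. A match shows that it arrived without gross alteration.
5. Report the frequency, the recipient and the mating conditions alongside the structural evidence.

If the patterns match, the investigator can conclude that the trait travels on an unchanged, self-transmissible plasmid. Further recipients would be useful for studying host range, but this conclusion does not require them.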